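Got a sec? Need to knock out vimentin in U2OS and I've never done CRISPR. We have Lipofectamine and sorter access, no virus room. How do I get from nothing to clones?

Transiently transfect a Cas9/guide plasmid carrying GFP, sort single green cells, and screen the clones. PX458 from Addgene does this without virus. Allow about eight weeks.

- Pick three guides with CRISPOR in the early coding region of VIM, a little downstream of the start codon. Clone each as annealed oligos into the BbsI sites and sequence them.
- Transfect U2OS at 70 to 80% confluence in six-well plates, using 2.5 µg of plasmid and about 5 µl of Lipofectamine per well. Take an empty-vector well through the whole process for control clones.
- At 48 hours, sort single GFP-positive cells into two or three 96-well plates per guide. A 100 µm nozzle and 50% filtered conditioned medium help survival. Keep a bulk green pool too.
- While those grow, PCR about 500 bp around each cut site from the pools and parental cells, Sanger sequence, and estimate editing with ICE or TIDE. Concentrate on the best two guides, and freeze their pools as backup.
- Mark wells with a single colony after a week, then expand 20 to 30 clones at two to three weeks.
- Screen by vimentin immunofluorescence, since missing filaments are easy to spot beside a parental control. Confirm by western with a C-terminal antibody, which catches products from downstream start codons.
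- Sequence the negatives, ideally by amplicon sequencing. U2OS is aneuploid, so there may be more than two alleles, and you want frameshifts in all of them.

Keep about three knockouts from two different guides, because U2OS clones vary enough to mimic a phenotype. Staining the pools a week or so after sorting also gives you an early idea of how many clones you'll need to screen.

If single cells die after sorting, let the pool recover and use limiting dilution at 0.5 cells per well. If you'd rather skip plasmid cloning, buy Cas9 protein and synthetic guides and deliver them with CRISPRMAX, which costs more but saves about a week.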